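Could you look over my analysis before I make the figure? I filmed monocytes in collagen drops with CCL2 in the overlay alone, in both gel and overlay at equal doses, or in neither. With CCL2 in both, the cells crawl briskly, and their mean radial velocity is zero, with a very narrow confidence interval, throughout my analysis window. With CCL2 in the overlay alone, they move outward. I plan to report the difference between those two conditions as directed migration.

Go ahead with that difference. It would understate chemotaxis if cells in the equal-dose drops crept outward, as they might if collagen held back some chemokine and left a shallow gradient. Yours are moving well and show no radial preference, so subtracting their velocity takes away no real response.

For each donor, average the change in distance from the drop center per minute, using the same window and frame interval throughout. Subtract the equal-dose value from the overlay-only value. Plot the mean with its confidence interval across donors, and show the control beside it.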